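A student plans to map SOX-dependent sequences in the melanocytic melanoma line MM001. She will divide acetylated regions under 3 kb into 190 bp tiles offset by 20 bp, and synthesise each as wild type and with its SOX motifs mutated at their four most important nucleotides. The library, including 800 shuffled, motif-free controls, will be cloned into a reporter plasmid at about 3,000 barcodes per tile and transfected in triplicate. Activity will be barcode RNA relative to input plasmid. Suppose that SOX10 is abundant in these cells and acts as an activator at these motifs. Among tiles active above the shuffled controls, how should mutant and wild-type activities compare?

Mutant tiles should generally be less active than their wild-type partners. Some will fall to the level of the shuffled controls, while others will retain activity driven by other factors, such as MITF.

Changing the four most important nucleotides should largely abolish binding at each SOX motif, removing the contribution of an abundant activator. The size of the drop will vary with the number, affinity and arrangement of the sites, and tiles whose motifs were poorly bound will change little. With about 3,000 barcodes per tile, normalisation to input and three transfections, substantial drops should be easy to resolve.

A 190 bp tile could omit neighbouring sites that would cushion the mutation in a complete enhancer. That could make the drop larger than it would be in the full sequence, but it would not reverse it, and both members of each pair have identical boundaries. The difference therefore measures what the motifs contribute to that tile. Runs of overlapping tiles that lose activity on mutation will locate the SOX-dependent sequences.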